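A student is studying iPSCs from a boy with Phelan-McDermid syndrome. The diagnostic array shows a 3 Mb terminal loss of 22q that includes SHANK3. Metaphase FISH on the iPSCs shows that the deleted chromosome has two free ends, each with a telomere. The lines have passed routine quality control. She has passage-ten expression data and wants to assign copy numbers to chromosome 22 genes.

Question 1. When would a diagnostic array plus banding be inadequate for a 22q loss?

They would be inadequate if the chromosome had closed into a ring. Rings can change content in iPSCs while still looking circular, so each harvest needs its own array.

Question 2. Does that concern apply here?

It does not. Two free, capped ends mean that this chromosome is linear.

Question 3. How should she assign copy numbers?

She should use the diagnostic breakpoints, giving one copy to genes within the loss and two to those outside it.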